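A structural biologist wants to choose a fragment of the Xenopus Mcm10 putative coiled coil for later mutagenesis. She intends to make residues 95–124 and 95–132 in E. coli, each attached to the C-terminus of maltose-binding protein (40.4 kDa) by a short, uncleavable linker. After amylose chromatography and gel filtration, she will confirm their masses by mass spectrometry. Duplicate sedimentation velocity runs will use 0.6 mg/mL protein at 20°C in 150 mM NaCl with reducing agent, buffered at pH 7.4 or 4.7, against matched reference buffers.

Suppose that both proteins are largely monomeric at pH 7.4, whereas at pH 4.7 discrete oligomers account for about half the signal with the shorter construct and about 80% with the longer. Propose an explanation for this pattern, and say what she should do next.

Let's start with what the centrifuge sees. Sedimentation responds to the mass and shape of the whole fusion, which is about nine tenths MBP. Discrete faster species tell us that molecules associate, but we have to work out which part holds them together.

Could it be MBP? At pH 4.7 we are near its isoelectric point, so there is less repulsion between molecules. But MBP is normally a soluble monomer, its acid unfolding requires a substantially lower pH, and we have only about 14 µM protein. Nonspecific aggregation would also tend to give a broad spread of fast material. Most usefully, if the peptides did nothing, we would expect the same tag at the same concentration to give similar oligomer fractions. Instead, eight extra Mcm10 residues take us from 50% to 80%. Using a simple dimer model just for scale, that shifts the dissociation constant from roughly 14 to 1.4 µM. A tenfold gain is hard to assign to the tag and easy to explain with another heptad of coiled coil.

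Why would acid help? Partial protonation of glutamate and aspartate side chains can reduce repulsion between helices and stabilize their folding. The longer fragment then adds about two helical turns, extending the hydrophobic core or reducing fraying. At pH 7.4, association is too weak to populate much oligomer at this concentration, so we shouldn't assume that the acidic assembly has the physiological subunit number.

Our best reading is therefore acid-favored association through the Mcm10 segment, with 95–132 forming the more stable assembly. She should take 95–132 forward, substitute predicted core residues at the heptad a and d positions, and compare mutants with wild type at pH 4.7, where there is plenty of oligomer to lose. We expect a shift toward monomer, which would also confirm the interface. She can then test the disruptive mutations in longer Mcm10 constructs at neutral pH.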